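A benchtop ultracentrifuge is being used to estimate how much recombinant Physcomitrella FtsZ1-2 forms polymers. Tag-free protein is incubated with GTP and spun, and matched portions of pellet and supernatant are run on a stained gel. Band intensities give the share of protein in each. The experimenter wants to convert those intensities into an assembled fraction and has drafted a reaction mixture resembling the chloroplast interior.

The rotor collects large particles whether or not they are ordered. For total protein T, sedimentable filaments F and aggregates A, the pellet fraction with GTP is p₊ = (F + A)/T. Without GTP, it is p₀ = A₀/T. Subtraction gives:

F/T = p₊ − p₀ − (A − A₀)/T.

The last term is unknown, so the estimate is safest when both aggregate pools are small. Subtraction also cannot restore protein that precipitated before it could assemble. Since moss FtsZ1-2 aggregates at neutral pH and with raised KCl, imitating the stroma is a poor way to meet this requirement.

The buffer must therefore be fixed first. Its composition is empirical: use 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, titrated with KOH because sodium is inhibitory. Preclear protein purified under alkaline conditions, incubate 7.5 µM at 25 °C with and without 5 mM GTP, and spin.

If p₀ is small and microscopy confirms GTP-dependent filaments, F/T ≈ p₊ − p₀. This fraction may differ inside chloroplasts.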